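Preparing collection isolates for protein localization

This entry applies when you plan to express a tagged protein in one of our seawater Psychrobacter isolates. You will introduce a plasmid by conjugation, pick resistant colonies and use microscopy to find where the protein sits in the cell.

1. Conjugate empty pBBR1MCS-2 into your isolate before cloning, because success differs between labs. Strain D2 accepts it, while some strains apparently don't, though evidence is thin.
2. Include pPS-BR if stocked, because its native Psychrobacter replicon offers a fallback.
3. Require clear no-donor and no-recipient plates, and recover plasmid from verified Psychrobacter, because resistance alone can mislead.
4. Keep the plain vector if it works, since the shuttle isn't proven better. Otherwise, try pPS-BR and maintain selection to guard against plasmid loss.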